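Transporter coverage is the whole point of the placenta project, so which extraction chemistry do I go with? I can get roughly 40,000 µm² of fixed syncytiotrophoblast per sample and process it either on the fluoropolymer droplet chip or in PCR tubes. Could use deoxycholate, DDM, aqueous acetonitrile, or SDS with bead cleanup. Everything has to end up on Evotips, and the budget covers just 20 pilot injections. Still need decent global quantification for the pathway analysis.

I'd go with DDM in low-bind PCR tubes. You probably have only tens of nanograms of protein, so cleanup losses could cancel the benefit of a stronger detergent, and tubes seal well for decrosslinking. In droplets hanging from a fluoropolymer chip, DDM can lower total identifications for only a small gain in membrane protein share. That varies between labs, so if you use the chip, check transporter coverage in 25 mM TEAB with and without 0.02% DDM.

For tubes, heat in 10 µL of 0.1% DDM and 100 mM TEAB at 95 °C for 60 to 90 minutes under a heated lid. Cool, add acetonitrile to 10%, and digest overnight at 37 °C with about 10 ng each of Lys-C and trypsin. Acidify and dilute the acetonitrile to about 2% before loading the Evotips, or hydrophilic peptides will wash through.

Deoxycholate at 1% is the strongest challenger because it helps membrane protein digestion, but it precipitates in acid and must be removed before loading, for example with ethyl acetate. SDS with beads extracts most thoroughly and is attractive if your low-input cleanup is already reliable. I'd skip acetonitrile alone.

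Spend 15 injections on five matched replicates each of DDM, deoxycholate and SDS, three on a pooled digest and two on blanks. Write your transporter list first, including GLUT1, LAT1, ABCG2 and ABCB1, and score how many have at least two peptides in four of five replicates. Switch from DDM if a challenger clearly wins on that measure while keeping similar global depth and a median CV of around 20% or better.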